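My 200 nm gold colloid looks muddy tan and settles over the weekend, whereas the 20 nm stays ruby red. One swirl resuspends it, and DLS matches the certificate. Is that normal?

Yes, that's normal. Gold particles of 200 nm scatter strongly across the visible spectrum, so they look muddy tan, while 20 nm particles mainly absorb green light and look ruby red. The larger ones also settle about a hundred times faster, at a few centimeters a day, so a weekend is plenty. Easy resuspension and DLS matching the certificate mean that your colloid is fine.

Mix it just before each withdrawal so the concentration is consistent, and store it as the supplier directs, usually refrigerated and dark, without freezing. I'd only worry if you get clumps that won't redisperse or the DLS size starts climbing.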